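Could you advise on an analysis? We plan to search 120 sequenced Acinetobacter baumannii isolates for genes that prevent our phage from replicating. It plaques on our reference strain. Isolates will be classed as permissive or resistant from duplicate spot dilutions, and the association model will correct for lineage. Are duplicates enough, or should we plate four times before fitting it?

Shared ancestry is the familiar trap in gene association, but your model already allows for it. I'd look at the resistant class, which is defined by the absence of a downstream sign. When a sign has requirements of its own, true positives end up among the negatives. Kidney cells, for example, can die from a compound without releasing more of the injury marker KIM-1, which has to be both made and shed.

Your sign needs visible spread on agar as well as replication. Permissive isolates could enter the resistant group, weakening real associations or pointing you to genes that affect only plaquing. Four platings would repeat the error.

In A. baumannii, untouched or merely cleared lawns can conceal replication in broth, for reasons still unknown, and growth curves can conceal it too. Spend the effort on passaging every plaqueless isolate in triplicate, starting at 10^4 PFU/ml and transferring 1:100 daily over three days. Titre filtrates on your reference strain, with known-host, phage-only and bacteria-only controls. Code an isolate as negative only if the phage disappears there while thriving on the known host.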